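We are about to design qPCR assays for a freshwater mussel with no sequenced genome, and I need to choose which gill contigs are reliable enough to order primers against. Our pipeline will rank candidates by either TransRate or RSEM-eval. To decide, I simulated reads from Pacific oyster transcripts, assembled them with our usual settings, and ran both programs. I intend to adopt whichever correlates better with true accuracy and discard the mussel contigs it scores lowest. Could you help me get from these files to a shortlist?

Your shortlist depends on the choice of scorer, and one overall correlation could make that choice for the wrong reason. When a correct contig is contained in a longer one, probabilistic read assignment can leave it with no reads and a bottom score. Such contigs may drag down one program's correlation enough to hide that it grades the remaining candidates better.

1. Establish accuracy in the oyster assembly. For reciprocal best matches, calculate F = 2PR/(P + R), where P and R are the correct bases as fractions of contig length and transcript length respectively. Record unmatched contigs separately.

2. Graph each score against F and see whether the lowest scores include highly accurate contigs.

3. Label contigs with TransRate's minimum value or an RSEM-eval impact score no greater than zero. Test that starting cutoff against assigned reads, and retain the raw scores for calculations.

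4. Confirm that the accurate labelled contigs are contained in others and have almost no reads. Other labelled contigs may really be misassembled.

5. Obtain both Spearman correlations, averaging tied ranks, first on all matches and then on those labelled by neither program.

6. Put the results next to each other, with contig counts, correlations, differences and paired bootstrap intervals. Note the rules and how many contigs each program labelled. Keep both analyses, since the smaller set was picked using the scores themselves.

7. Adopt a program as the overall winner only if it leads in both. If the order changes, record that it depends on bottom-scored contigs, and favour candidates that both programs rate well.

You can then rank the mussel contigs. Before abandoning a target gene over a bottom score, look for a longer contig that contains the sequence and took its reads, as that may be your primer template. One oyster simulation is limited evidence about either program, so repeat the check if you change assembler.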